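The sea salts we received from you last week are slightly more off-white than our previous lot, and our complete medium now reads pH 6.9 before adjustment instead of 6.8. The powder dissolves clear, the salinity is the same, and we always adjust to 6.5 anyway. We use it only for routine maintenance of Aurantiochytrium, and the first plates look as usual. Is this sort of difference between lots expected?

Yes, that is normal variation between lots, and nothing you describe suggests a problem with the salts. Their shade varies a little with trace minerals, moisture and grain size. A difference of 0.1 pH unit can come from a slight change in alkalinity, and is also within the everyday variation of many pH meters.

The more useful checks are the ones you have already made: the powder dissolves clear, the salinity matches and the cultures look as usual. Since you adjust to 6.5, the most you are likely to notice is that the medium takes slightly more acid.

Carry on with your usual recipe, and note the new lot number in your medium records. Keep the container tightly closed, because sea salts readily absorb water, which causes caking and gives you less salt per gram.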